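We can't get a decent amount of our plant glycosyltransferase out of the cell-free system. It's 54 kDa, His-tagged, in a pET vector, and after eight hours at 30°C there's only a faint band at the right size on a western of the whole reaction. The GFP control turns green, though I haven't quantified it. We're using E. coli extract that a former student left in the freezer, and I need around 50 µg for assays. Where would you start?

Start by quantifying the GFP against a standard, since even a weak extract can look green. Below roughly 200 µg/ml, titrate magnesium with fresh reagents, or replace the extract. If it was sonicated hard without runoff, an hour at 37°C and a respin might recover some activity. That's uncertain after freezing, so compare treated and untreated aliquots.

If GFP is strong, suspect the construct. Poor translation initiation or rare plant codons are likeliest, so try an N-terminal SUMO or MBP fusion, or a codon-optimised gene. Also test 1 mM IPTG, as pET's lac operator can be repressed, and repurify the plasmid to remove RNase. Smaller western bands would suggest truncation or proteolysis.

Before scaling up, compare supernatant and pellet after overnight reactions at 20°C and 30°C, because these enzymes often aggregate. At 20 µg/ml soluble, 5 ml in shallow layers should cover purification losses. Below that, I'd express it in Rosetta (DE3) cells at 16°C.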